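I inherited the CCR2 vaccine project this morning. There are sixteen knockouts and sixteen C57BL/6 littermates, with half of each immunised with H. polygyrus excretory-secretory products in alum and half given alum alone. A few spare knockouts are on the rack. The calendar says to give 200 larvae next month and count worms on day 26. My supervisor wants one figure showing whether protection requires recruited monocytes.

Will all four groups be alive on day 26? Larvae re-enter the lumen around days 7–9, and alum-only knockouts can die then with intestinal bleeding, even though vaccinated knockouts can survive and clear the worms. I cannot rely on an interaction test.

The evidence is slim and colonies differ, so I'll challenge the spares first. I'll agree humane endpoints, check weight, pallor, posture and faecal blood through days 6–10, and necropsy casualties. If any are lost, I'll sample alum-only knockouts and matched comparators on days 5–6, which shows establishment and recruitment but cannot show expulsion.

My main result will be the burden difference between the vaccinated genotypes, with its confidence interval. I'll keep wild-type alum mice to confirm infection and supply the labelled denominator in 1 − (vaccinated mean / control mean). Survival goes beside the counts, with any lost group marked unavailable.

I'll also confirm reduced intestinal monocytes and look for live worms in the wall. Clearance in both vaccinated groups would make CCR2 dispensable for that task, though other macrophages could still matter.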